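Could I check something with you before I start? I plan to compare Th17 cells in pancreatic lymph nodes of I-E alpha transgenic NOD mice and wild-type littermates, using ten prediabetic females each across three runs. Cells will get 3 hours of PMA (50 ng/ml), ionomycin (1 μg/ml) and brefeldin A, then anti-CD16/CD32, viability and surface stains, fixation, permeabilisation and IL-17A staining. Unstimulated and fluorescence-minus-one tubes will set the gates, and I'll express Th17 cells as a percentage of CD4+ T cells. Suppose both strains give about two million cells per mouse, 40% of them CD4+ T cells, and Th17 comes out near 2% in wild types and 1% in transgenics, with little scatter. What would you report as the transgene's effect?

My first thought is about the denominator, because a percentage can fall when other CD4+ T cells expand, even if Th17 numbers stay put. To go from 2% to 1% that way, though, the transgenics would need about twice as many CD4+ T cells. Your counts rule that out: two million cells at 40% gives about 800,000 CD4+ T cells per mouse in both strains.

So the percentages convert directly into numbers. Wild types have about 16,000 Th17 cells in their pancreatic nodes, and transgenics have about 8,000. Frequency and absolute count tell the same story.

With ten mice per group and little scatter, a twofold difference should be clear. These are littermates of the same sex, given the same stimulation and gating, so I'm comfortable attributing it to genotype. I'd plot each mouse, show both percentage and number, and give the ratio with its confidence interval, treating run as a blocking factor in the analysis. In the methods, I'd define Th17 cells as CD4+ T cells that make IL-17A after PMA and ionomycin stimulation.

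I would report that the I-E alpha transgene roughly halves both the frequency and the number of Th17 cells in the pancreatic lymph nodes of prediabetic female NOD mice, from about 2% to 1%, or about 16,000 to 8,000 cells per mouse, with total CD4+ T cell numbers unchanged.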